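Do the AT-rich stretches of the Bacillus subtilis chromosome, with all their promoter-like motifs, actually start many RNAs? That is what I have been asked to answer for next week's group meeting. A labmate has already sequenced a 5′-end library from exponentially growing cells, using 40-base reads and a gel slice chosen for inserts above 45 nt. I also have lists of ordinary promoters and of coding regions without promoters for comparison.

My first instinct is to map all 40 bases and count, but that could make active regions look silent. A gel slice can carry enough short inserts for roughly half the reads to end in adapter, and regions making mainly short RNAs would vanish with those rejected reads.

So I need to measure our adapter fraction, cut the adapter off the 3′ ends and map everything. For leftovers, I will try successively shorter 5′ prefixes and accept the longest exact match. Only those followed by adapter count as short inserts. Matches below about 14 nt go on a provisional list, as a 12-mer has around 0.5 chance hits in this genome.

Then I will plot one enrichment curve per region list against insert length, using (reads in the regions / all mapped reads of that length) / (total region length / genome length). Uniform coverage sits at 1. Any peak must persist among unique reads, adapter-confirmed where short. If the AT-rich stretches rise only at short lengths, I will report exactly that, because a pooled total could exaggerate their productive transcription.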